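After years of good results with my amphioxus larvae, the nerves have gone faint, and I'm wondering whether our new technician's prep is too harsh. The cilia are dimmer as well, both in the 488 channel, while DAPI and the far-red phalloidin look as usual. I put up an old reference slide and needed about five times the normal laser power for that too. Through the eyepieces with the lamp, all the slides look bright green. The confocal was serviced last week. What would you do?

I would call the service engineer and leave the prep alone. Your old reference slide is dim too, and everything looks bright under the lamp, which points to the confocal's 488 excitation or green detection path.

First compare the settings with an image saved before the service, including the dichroic, emission window, gain and pinhole, since these may have been reset. Then measure 488 power at the objective, or compare transmitted light images if you have earlier ones. Low output suggests laser or fiber coupling trouble. If output is normal, open the pinhole, as a disproportionate recovery suggests misalignment.

Send the engineer those results and ask to see the reference slide imaged at its old settings after the repair. Meanwhile, keep the larvae cold and dark, and reassure your technician.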